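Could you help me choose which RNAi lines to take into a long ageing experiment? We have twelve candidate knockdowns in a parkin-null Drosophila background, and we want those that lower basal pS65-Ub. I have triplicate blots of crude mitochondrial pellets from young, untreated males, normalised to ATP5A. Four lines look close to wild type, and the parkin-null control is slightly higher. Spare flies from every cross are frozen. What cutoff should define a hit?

Remeasure all twelve lines in whole-fly detergent lysate before setting any cutoff. Your parkin-null control should stand far above young wild type. Its pS65-Ub lies on bloated, damaged mitochondria that crude pellets largely miss, probably because they sediment differently. A knockdown could therefore look like a rescue merely by changing what you recover. Dividing by ATP5A cannot repair this, as those mitochondria contain little of it.

Put ten frozen flies per replicate straight into 180 µL of cold RIPA containing protease and phosphatase inhibitors. Bead-beat, allow 10 minutes on ice, and clear twice at 21,000 × g, for 5 and then 10 minutes. Run 30 µg, including age-matched wild types, parkin nulls with control RNAi, and Pink1 nulls to identify nonspecific bands.

After normalising to total-protein stain, calculate the remaining excess as (candidate − wild type) / (parkin control − wild type). Advance lines whose values fall reproducibly below the spread of the parkin controls. Immunostain their flight muscle first, to confirm the reduction without relying on extraction.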